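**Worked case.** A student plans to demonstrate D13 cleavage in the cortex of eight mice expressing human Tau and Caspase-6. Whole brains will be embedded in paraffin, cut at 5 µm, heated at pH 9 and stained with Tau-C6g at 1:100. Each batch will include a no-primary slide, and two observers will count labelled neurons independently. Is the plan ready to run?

Notice that the antibody is never offered a specimen without its target. Only such a specimen shows whether a signal needs the target at all. Leaving out the primary tests the detection reagents, and agreement between observers tests the counting, so an antibody that binds the wrong thing passes both.

The missing specimen here is wild-type brain, since mouse Tau lacks the epitope. Under these conditions Tau-C6g stains it anyway, for reasons unknown. The student would obtain consistent counts and announce a cleavage that the slides cannot establish.

The plan should change before anything is embedded. Freeze tissue, add wild-type mice, and run about 20 µg of each lysate on a denaturing blot. Include a standard of about 200 ng of recombinant human Tau treated with 330 ng of active Caspase-6 at 37°C for one and four hours, beside an untreated portion. Probe overnight at 4°C. Score a Tau-sized band as positive when wild-type brain and untreated Tau lack it. Score its absence as inconclusive, because cleaved Tau from brain can escape this antibody even when the standard is detected.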